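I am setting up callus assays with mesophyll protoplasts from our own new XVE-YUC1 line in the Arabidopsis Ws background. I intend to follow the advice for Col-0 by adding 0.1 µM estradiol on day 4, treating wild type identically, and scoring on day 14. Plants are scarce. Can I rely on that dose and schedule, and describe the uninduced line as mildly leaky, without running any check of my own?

You can rely on wild type as the comparator, but the rest needs a pilot. In Col-0, on medium containing auxin and cytokinin, XVE-YUC1 protoplasts form callus more often than wild type without estradiol and at 0.1 µM, but not at 1 or 5 µM. Leaky expression is the probable source of the uninduced gain. A new insertion in Ws may differ in baseline, helpful dose and timing.

Spend your first plants on culturing the line beside Ws with vehicle only, because induced versus vehicle would hide any gain already there. Score callus and measure transcript with transgene-specific primers, as native YUC1 rises during culture and could mask a small leak.

Changed callus formation with transcript fits a leak, to be confirmed in an independent line. A change without transcript suggests another line effect or a leak below detection. Transcript with no change means the leak has no detectable effect on this baseline.

Then run both genotypes untreated, with vehicle, and at 0.1, 1 and 5 µM, holding DMSO at 0.1% in treated wells. Copy the whole day 4 schedule alongside induction at plating, and adopt whichever condition performs best on day 14.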